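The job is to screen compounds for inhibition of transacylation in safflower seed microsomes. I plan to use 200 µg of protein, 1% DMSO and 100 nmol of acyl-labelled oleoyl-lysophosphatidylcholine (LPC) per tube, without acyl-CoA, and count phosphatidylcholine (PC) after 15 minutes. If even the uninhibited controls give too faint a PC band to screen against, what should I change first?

One ingredient here is supplied lavishly, and nothing tells me that the response is still climbing at that level. Past an optimum, extra input can encourage a different outcome altogether. I remember that gel beads cured from flowing droplets become uneven with too much initiator powder, probably because its surfactant upsets droplet formation.

For me the lavish ingredient is LPC, at some 35 times what these membranes normally contain. A large excess can send the label mainly into free fatty acid. Why, and from what dose, isn't known, and the support is scanty. But adding more could weaken my signal further, and I might discard perfectly good microsomes.

My first change will therefore be downward, to the endogenous level. I'll measure that by thin-layer and gas chromatography. At around 14 nmol/mg, each tube would hold 2.8 nmol, so I'd add about 2.5 nmol and get my counts from higher specific activity. Controls at half, once, twice and five times the pool should show whether the split moves. I'll total PC and diacylglycerol, since the latter is probably made from the former. Before reporting rates, I'll correct the specific activity for native LPC, multiplying by 2.5/5.3 in this example.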